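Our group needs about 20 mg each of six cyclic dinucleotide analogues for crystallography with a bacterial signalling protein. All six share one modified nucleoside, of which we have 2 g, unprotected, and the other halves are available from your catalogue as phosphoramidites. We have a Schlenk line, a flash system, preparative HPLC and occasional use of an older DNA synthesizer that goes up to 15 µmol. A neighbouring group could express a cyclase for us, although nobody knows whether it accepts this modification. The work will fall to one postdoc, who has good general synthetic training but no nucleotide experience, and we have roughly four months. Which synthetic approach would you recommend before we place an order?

I would use solution-phase synthesis by the one-flask phosphoramidite/H-phosphonate route of Gaffney and Jones. Make your nucleoside the shared H-phosphonate, so that you prepare one stable intermediate and buy the six moisture-sensitive partners.

Plan on 0.2 to 0.3 mmol per analogue. A beginner's yield of 10 to 20% would give roughly 15 to 40 mg. Your 2 g is probably 6 to 7 mmol, enough for all six if protection and phosphonylation return about 30%. Order 1 g of each amidite to cover repeats, checking that the isomer matches your intended linkage, plus a few grams of a standard one for practice.

Allow six weeks for the shared intermediate and a practice c-di-GMP run, six for the analogues, and the rest for purification and repeats. For a ribonucleoside, separating the silyl regioisomers is the likely bottleneck. First test a few milligrams for stability to acid, oxidants, methylamine and fluoride.

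Screen the cyclase in parallel if expression is easy. It could rescue a chemically fragile analogue, but requires your nucleoside's triphosphate and is unlikely to accept all six pairs. The synthesizer would give only a milligram or two per run, so reserve it for screening quantities.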